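A PP7 coat protein stays on its RNA hairpin for just seconds in a living cell, although it binds tightly in a tube. Nobody knows why. Images taken every fifteen seconds miss most of these visits.

Homogentisate, the precursor of a brown bacterial pigment, peaks as colour appears and then dwindles, probably by oxidation, so testing a fully brown culture can suggest the wrong pathway. The chemistry differs, but both measurements miss something short-lived.

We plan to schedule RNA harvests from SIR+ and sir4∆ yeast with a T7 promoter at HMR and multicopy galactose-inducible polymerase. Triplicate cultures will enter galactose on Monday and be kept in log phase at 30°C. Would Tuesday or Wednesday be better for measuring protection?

Either choice leaves a long blind interval, during which an early difference can vanish.

| Case | Short-lived feature | Misleading sample |
|---|---|---|
| PP7 | One visit | Next slow frame |
| Pigment | Precursor peak | Brown culture |
| HMR | Strong protection | Next-day harvest |

Expect both days to understate protection. Unlike PP7 visits, it won't keep recurring, so sampling must be early as well as frequent.

Silenced HMR represses T7 polymerase about 200-fold at two hours, but leaks to only two- or threefold under continuous induction. Grow the cultures in 2% raffinose instead, add 2% galactose on Tuesday morning, and harvest at 0, 0.5, 1, 2, 4 and 8 hours, planning the comparison for two hours.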